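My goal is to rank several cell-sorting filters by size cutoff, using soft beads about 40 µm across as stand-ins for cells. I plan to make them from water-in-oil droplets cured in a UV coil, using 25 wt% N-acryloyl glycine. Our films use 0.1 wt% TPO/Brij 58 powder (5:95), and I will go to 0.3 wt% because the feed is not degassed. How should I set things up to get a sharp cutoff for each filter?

Cut the powder to 0.001 wt%, or the lowest loading that gels reliably, before making any beads. It is mostly surfactant, and even 0.1 wt% can cause jetting, giving scattered sizes that would blur every cutoff. Keep the monomer at 25 wt% and provide about 20 minutes of UV, which can cure the drops despite dissolved oxygen. If FTIR shows undercuring, lengthen the exposure first. These settings come from one device, so confirm a diameter coefficient of variation below 10%. Then measure the swollen size and compare passage through your filters.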